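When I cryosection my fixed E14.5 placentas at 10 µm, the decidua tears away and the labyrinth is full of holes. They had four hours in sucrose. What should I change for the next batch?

Your best bet is longer cryoprotection. Four hours is usually too short for a whole E14.5 placenta, and ice crystals leave holes in the labyrinth. For the next batch:

- Halve the placentas through the midline and fix in 4% PFA overnight at 4°C, or for four to six hours for sensitive antigens.
- Wash, leave in 15% sucrose in PBS until they sink, then in 30% at least overnight, until they sink again.
- Soak in equal parts 30% sucrose and OCT for two hours, then pure OCT for 30 minutes, to support the decidua.
- Embed cut face down and freeze in isopentane on dry ice, since slow freezing also causes holes.
- Equilibrate for 30 minutes at about minus 20°C and cut with a fresh blade, turning the block so that it meets decidua and labyrinth together.
- Dry sections on charged slides for an hour.

Look at your first section before staining. Rounded holes throughout suggest ice damage, while cracks parallel to the blade suggest the block is too cold. Decidua that lifts only during washing needs longer drying. If it still tears on cutting, try 14 µm and leave the uterine wall attached at dissection. Paraffin is the fallback if your stain allows it.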